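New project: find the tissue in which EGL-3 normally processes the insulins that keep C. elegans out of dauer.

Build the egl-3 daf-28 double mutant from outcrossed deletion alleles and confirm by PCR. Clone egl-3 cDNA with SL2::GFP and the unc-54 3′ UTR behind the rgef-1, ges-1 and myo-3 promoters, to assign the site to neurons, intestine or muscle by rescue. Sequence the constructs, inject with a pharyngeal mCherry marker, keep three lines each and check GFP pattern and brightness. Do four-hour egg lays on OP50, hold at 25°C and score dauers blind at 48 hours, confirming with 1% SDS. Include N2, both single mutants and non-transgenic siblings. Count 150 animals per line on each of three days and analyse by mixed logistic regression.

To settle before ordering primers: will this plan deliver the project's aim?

Before choosing primers, consider what each component contributes to a rescued animal. Deleting daf-28 sensitises the dauer decision but also removes one insulin, so rescue will reflect the remaining EGL-3 substrates. That is workable provided the double mutant forms clearly more dauers than either single, which your controls will show. SL2 keeps GFP separate from the convertase, so it should not disturb folding or sorting. Pharyngeal mCherry is unlikely to suppress dauer, and SDS resistance separates dauers from merely slow larvae.

The unc-54 3′ UTR is less neutral than it looks, since constructs carrying it often express in the posterior intestine, one of your candidate tissues. Your GFP check should catch substantial leakage, although an enzyme can act at levels too low to see.

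The larger problem is what the added EGL-3 can do. Multicopy arrays with strong promoters supply the convertase whether or not a tissue normally uses it. Insulin genes are expressed in several tissues, including neurons and intestine, so misplaced EGL-3 could process precursors it never ordinarily meets. The products are secreted, and enough active insulin from any source could prevent dauer. Intestinal or muscle rescue could therefore be real and reproducible without identifying the normal site, though labs report differing results, with intestinal expression rescuing some phenotypes and failing for others. Even rescue by neurons alone, the likeliest site, would show that expression there is sufficient without establishing that it is required. Three lines, matched brightness and non-transgenic siblings cannot resolve that distinction.

I am fairly sure that rescue alone risks misassigning the tissue, so I would make one change: base the assignment on tissue-specific deletion of endogenous egl-3. Flank it with loxP sites in the daf-28 background and drive Cre from single-copy versions of your three promoters, confirming that excision is tissue-restricted. A tissue where deletion increases dauer formation and your construct rescues is very probably where EGL-3 normally acts, although insulin processing remains an inference because the enzyme also cleaves other peptide precursors.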